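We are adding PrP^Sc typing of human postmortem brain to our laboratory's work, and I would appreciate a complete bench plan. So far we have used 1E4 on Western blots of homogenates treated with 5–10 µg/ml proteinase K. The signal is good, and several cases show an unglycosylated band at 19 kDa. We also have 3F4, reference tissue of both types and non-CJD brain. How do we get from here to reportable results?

Raise the proteinase K dose and take the type from the band that persists above 25 µg/ml. At your present doses, 1E4 can show 19 kDa in type 1 brain and in brain containing mostly protease-sensitive abnormal PrP. Even non-CJD tissue can show it faintly on overexposed film. Incomplete digestion can thus make the fragment appear smaller, and a better gel will not fix that.

1. Divide each homogenate equally and digest at 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C.
2. Put both references and the non-CJD brain through that whole series. Probe one set of blots with 1E4 and a parallel set with 3F4.
3. Identify the doses giving 21 kDa for the type 1 reference, 19 kDa for the type 2 reference and nothing for non-CJD brain. Make calls only there, normally at 50 µg/ml or more.
4. Track each case as the dose rises. A persistent 19 kDa band also seen by 3F4 supports type 2. One replaced by 21 kDa supports type 1. Consider mixed types only when both bands remain.
5. If the signal dies away around 25 µg/ml and 3F4 detects nothing, assign neither type. Look for protease-sensitive PrP^Sc by immunohistochemistry, PRNP sequencing, phosphotungstate enrichment with and without proteinase K, or thermolysin histoblotting, always against non-CJD tissue. A five-step 1E4 ladder points instead toward variably protease-sensitive prionopathy.
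6. For any case you cannot repeat, give the band size, antibody and digestion conditions, and state that the type is undetermined. Do not offer a tentative type 2.

The shift is known from very few brains in one laboratory, and the protease-sensitive pattern rests on even less, so the frequency of mistyping is unknown. Enzyme activity, buffer and tissue load may move the thresholds, so let your own controls set the working dose.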